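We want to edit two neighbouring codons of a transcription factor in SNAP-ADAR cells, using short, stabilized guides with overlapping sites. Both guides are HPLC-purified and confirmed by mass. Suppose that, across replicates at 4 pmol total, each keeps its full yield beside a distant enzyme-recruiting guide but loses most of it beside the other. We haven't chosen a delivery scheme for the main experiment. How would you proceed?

A bad synthesis is the obvious suspect, but your purity and mass checks dispose of it.

Reagents aimed at one spot often look more antagonistic than they are. Overlapping SNAP-ADAR guides can normally be tried in one mix, probably because each vacates the RNA and leaves its edit behind. That only helps if neither gets in the other's way for long.

In the case you describe, they do interfere. The distant partners impose the same load on enzyme and delivery without lowering the yield, so the loss belongs to this particular pair.

Go ahead with the conventional response, and stagger or redesign. Staggering needs no new reagents, so try both orders about a day apart, at the validated doses, and sequence both sites. Neither fix is guaranteed, and if both orders remain poor, move on to a dual-site guide.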